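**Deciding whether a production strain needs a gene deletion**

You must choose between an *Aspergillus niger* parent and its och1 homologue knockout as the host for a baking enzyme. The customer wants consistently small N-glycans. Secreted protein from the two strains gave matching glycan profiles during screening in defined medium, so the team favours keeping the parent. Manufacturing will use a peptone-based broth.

Postpone the choice, because the parent may extend its glycans once the medium changes. *A. fumigatus* makes detectable Och1 products in Sabouraud broth but not in minimal medium. Whether your species behaves similarly needs testing.

Profile the parent, knockout and a constitutively expressing complement in screening medium, production broth and Sabouraud, using shared batches and uninoculated blanks. Look well beyond Man9. Larger parental glycans in production broth favour the knockout if they are absent from it and the blank, and complementation restores them. Peaks unique to the complement indicate a functional but probably uninduced enzyme.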